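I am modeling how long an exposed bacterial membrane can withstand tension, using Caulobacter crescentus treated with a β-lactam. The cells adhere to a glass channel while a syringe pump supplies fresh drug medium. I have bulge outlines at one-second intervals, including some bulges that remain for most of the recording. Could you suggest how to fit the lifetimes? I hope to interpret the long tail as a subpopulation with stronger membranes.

First establish whether the bulges in that tail are still connected to cells. Tension equals pR/2, with p the turgor pressure and R the bulge radius, so growth carries an attached bulge toward failure. Even weak flow can break the connection and end that growth. An ordinary membrane could then survive long enough to look unusually strong.

1. Plot radius against time for the longest tracks and watch their movies. A plateau following a gap or independent movement points to detachment. Stalling alone only warrants a closer look.
2. Score all tracks from a fixed starting radius, such as 0.2 μm, and model attached rupture and detachment as competing outcomes. Censor tracks that end before either happens.
3. Report the detached fraction and lifetime distributions with and without those bulges, adding bootstrap intervals. Merely removing them would bias your fit.
4. Compare any later treatment with drug-only perfusion matched for channel, rate and medium switch, rather than with pads.

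This precaution rests on modest evidence from E. coli and is not a validated correction. Repeat with flow reduced or stopped to see whether your tail shrinks.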